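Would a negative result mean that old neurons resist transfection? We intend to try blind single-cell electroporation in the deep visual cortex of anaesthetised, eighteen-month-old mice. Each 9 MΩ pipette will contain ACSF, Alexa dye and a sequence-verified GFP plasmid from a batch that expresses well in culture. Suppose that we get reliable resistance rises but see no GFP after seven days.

Best answer: Most people would suspect bad DNA, but your batch is verified and expresses.

Look instead at what else crosses the opened membrane. Cells normally hold their surroundings at bay, and letting those surroundings in may damage them, however well the approach went.

For you, that means ACSF. One laboratory's work in mouse cortex indicates that it gives essentially no labelled cells even with good contacts, possibly through sodium entry, though the cause is unproven. You would be blaming age for a failure that you should expect anyway.

Switch to an internal solution based on 125 mM potassium gluconate, with 10 mM NaCl, HEPES, ATP and GTP, at pH 7.3 and 290 mOsm. Stop at 8–10% above baseline resistance, and reject quiet contacts that won't fire to brief 10–200 nA pulses. Run young adults alongside, budgeting about one labelled neuron per six penetrations, and consider age only if the old mice fall clearly short of them.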